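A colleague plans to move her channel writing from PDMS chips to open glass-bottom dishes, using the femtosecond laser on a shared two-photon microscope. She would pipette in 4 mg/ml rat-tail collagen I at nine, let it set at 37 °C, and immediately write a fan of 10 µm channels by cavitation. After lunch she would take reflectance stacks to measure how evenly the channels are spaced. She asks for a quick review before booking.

The layout is fine, but the booking needs to move by a day. In this collagen, cell-sized channels written just after the gel sets close as the cavitation bubbles collapse, so her afternoon stacks would contain no open lumens to measure. Changing the dish and microscope does not remove that problem. Channels written in day-old gel stay open. She should cast at nine as planned, cover the set collagen with buffer so that it stays hydrated, and reserve the microscope for the following day, at least 24 hours after gelation.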